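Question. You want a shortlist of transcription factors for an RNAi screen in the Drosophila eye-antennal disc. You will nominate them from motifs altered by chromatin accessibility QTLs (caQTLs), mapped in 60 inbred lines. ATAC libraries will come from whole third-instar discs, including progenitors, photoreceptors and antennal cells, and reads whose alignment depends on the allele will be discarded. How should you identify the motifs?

Model answer. Reference mapping bias is the usual worry, but discarding reads with allele-dependent alignment addresses it.

More consequential is that the sample contains several populations, while the effect sought may belong to just one. An effect averaged over a mixture is dragged toward zero by the members that do not respond. Cas9 editing of a plasmid injected into zebrafish embryos looks weak in whole-embryo DNA, probably because untouched cytoplasmic copies are counted with the edited nuclear ones.

Here, a photoreceptor factor acts at a few peaks, and its signal is swamped by unrelated caQTLs and nonfunctional motif matches elsewhere. A single test would favour tissue-wide factors and leave good candidates out of the screen.

Motif disruption should therefore be tested within each cell type's accessible regions. Define these from a single-cell ATAC atlas of the same tissue and stage, which need not come from these lines. In each set, compare caQTLs with tested, non-associated SNPs from that same set, using Fisher's exact test on altered versus unaltered motifs. Correct across all motif and set combinations, group redundant motifs, and add a pooled test for broad factors. Shortlist factors expressed in the cells where the affected regions are open.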